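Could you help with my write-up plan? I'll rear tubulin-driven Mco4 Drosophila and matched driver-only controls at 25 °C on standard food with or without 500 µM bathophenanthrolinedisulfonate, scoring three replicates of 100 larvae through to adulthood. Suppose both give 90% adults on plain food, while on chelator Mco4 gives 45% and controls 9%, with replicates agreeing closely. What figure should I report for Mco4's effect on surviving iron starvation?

Consider what a larva experiences on this food. It starts with some maternally supplied iron, then eats continuously while its mass increases enormously. Bathophenanthrolinedisulfonate binds ferrous iron in the food and gut, so its reserves are diluted just as demand for haem and iron–sulfur proteins rises. Growth slows, and the animal may die before or during metamorphosis. It stops feeding at pupariation, but must build the adult from the iron already acquired. Adult emergence therefore records the consequences of the intended shortage.

One concern is that 500 µM chelator kills through some other toxicity, which Mco4 happens to relieve. That would have to account for much of the fall from 90% to 9% in controls. The compound, however, is charged, crosses membranes poorly and is used at this sort of concentration to restrict dietary iron in flies. Its main action is in the food and gut lumen, and protection by a multicopper oxidase fits an effect on iron handling. Some binding of other metals is possible, but is unlikely to dominate. Adding iron back would support specificity, although the present interpretation does not need to wait for it.

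A second concern is that iron-starved larvae develop slowly, so an early count could mistake delay for death. Scoring through to adulthood deals with this, as long as vials are followed until emergence ends. The identical 90% survival on plain food also leaves no general viability difference to correct for.

The figure to report is a fivefold increase in larva-to-adult survival under chelator-induced iron starvation: 45% with Mco4 against 9% in driver-only controls, an absolute gain of 36 percentage points. State alongside it that both genotypes gave 90% on plain food. Normalising to those baselines gives 50% against 10%, which is the same fivefold effect.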